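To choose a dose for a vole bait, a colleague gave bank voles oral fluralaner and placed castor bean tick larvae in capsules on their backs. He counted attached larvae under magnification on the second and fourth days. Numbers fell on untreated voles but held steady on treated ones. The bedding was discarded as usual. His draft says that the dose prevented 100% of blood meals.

The 100% should be deleted, since no caveat can rescue it. Microscopy misses many feeders, dead larvae remain attached, and newly visible ones mask departures, so steady counts can conceal successful meals. He can report only that there was no net detachment and that completed feeding went unmeasured.

He should repeat with equal infestations, housing each vole over its own water moat and collecting replete larvae twice daily until feeding ends. Efficacy is 100 × (1 − treated mean / control mean), recalculated with nymphs after molting. Each vole's yield should appear, because one underdosed animal can produce every survivor.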